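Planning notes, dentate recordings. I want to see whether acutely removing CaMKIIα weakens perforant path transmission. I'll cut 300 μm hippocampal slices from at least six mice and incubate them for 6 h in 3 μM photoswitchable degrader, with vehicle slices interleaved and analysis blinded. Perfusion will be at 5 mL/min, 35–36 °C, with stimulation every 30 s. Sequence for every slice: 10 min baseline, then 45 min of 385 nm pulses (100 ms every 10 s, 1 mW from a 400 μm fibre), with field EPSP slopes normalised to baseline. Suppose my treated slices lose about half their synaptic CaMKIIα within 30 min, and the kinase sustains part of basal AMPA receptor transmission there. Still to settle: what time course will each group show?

Let's imagine we got the wrong answer despite a tidy vehicle trace, and work backwards. One blind spot is the six-hour incubation. If the degrader worked in the dark, CaMKIIα would already be depleted, and normalising to baseline would conceal the effect. That would need most of the loss to precede recording, whereas we are supposing that half disappears during the 30 minutes of illumination. Keeping slices shielded and comparing raw input–output curves covers this.

Could the light itself depress transmission? At 1% duty, we deliver only 10 µW on average, so heating under fast perfusion is negligible. Near-UV damage should also be small, and the illuminated vehicle slices would reveal it, along with any rundown.

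What vehicle cannot reveal is a compound effect unrelated to degradation, such as kinase inhibition by its targeting ligand. After six hours, however, steady inhibition should already be part of the baseline. It is unlikely to produce a new decline timed to illumination, although degrader-treated slices kept dark would strengthen that attribution.

So we draw the vehicle group staying near 100%, with perhaps slight drift. The treated group starts from a stable baseline, begins falling within several to fifteen minutes of light onset, and is clearly lower by about 30 minutes. It then levels off or declines slowly, without recovery during the recording. Because we remove half of a kinase that supports only part of transmission, we expect the slope to fall by less than half, perhaps 10–30% as a rough estimate.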